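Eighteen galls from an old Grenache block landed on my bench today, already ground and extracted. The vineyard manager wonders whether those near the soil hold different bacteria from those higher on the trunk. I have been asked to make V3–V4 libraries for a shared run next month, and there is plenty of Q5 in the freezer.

Chloroplast would swamp ordinary primers. Ending my reverse primer on a conserved bacterial base that chloroplast lacks can almost silence it without blockers. However, I expect Q5's proofreading to remove that mismatch and undo the benefit. I will therefore order a phosphorothioate bond between the final two bases immediately, or use non-proofreading Taq.

Experience elsewhere is inconsistent, so I will sequence a few extracts with standard and redesigned primers. Only if chloroplast virtually disappears will I tentatively count on 30–90% bacterial reads, with mitochondria contributing most others.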